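Can a plant resist a virus and still score as badly diseased? It can if its resistance gene reduces viral load and yellowing but leaves curling, which then dominates a combined severity scale. Whenever unlike responses share one score, one of them can conceal another.

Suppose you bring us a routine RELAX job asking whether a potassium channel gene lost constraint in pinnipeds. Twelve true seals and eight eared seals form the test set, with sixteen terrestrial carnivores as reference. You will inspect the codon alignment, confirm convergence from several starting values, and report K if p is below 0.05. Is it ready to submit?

Your K, the selection intensity, is a combined scale, with families in place of symptoms. A family that remains constrained could mask one that is relaxing, and you would dismiss a real change. Whereas curling merely understates protection, an opposing family can reverse your answer, however well the fit converges.

We would add two runs first, because significant clade-wide intensification (K above 1) can coexist with significant relaxation in one family. Test true seals and eared seals separately, internal branches included. Specify the same terrestrial reference each time, keep the other family unlabelled, and correct for multiple tests. If the estimates point opposite ways, report each family and make no claim for pinnipeds as a whole.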